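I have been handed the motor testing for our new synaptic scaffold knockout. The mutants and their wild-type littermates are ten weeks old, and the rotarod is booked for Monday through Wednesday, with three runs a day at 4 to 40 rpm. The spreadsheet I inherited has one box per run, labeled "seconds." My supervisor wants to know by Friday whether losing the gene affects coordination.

The natural first move is to time falls, but those seconds include any spent clinging and circling, so poor holding on could look like clumsiness. Stopping at the first passive revolution could instead erase a real difference that emerges afterward.

I will note that revolution, keep timing until the fall or cutoff, and count every rotation. Then I will compare genotypes before and after that mark, counting rotation-free runs entirely as walking. Shorter walking would fit impaired coordination. Convincingly similar walking, with earlier falls and fewer rotations, would suggest less ability or motivation to hang on.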